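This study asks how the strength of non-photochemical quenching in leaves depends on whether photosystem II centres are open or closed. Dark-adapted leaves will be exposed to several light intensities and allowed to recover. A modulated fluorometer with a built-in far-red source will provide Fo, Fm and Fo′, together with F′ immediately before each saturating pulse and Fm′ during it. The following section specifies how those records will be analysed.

Correct all far-red readings before estimating quenching, dividing them by the far-red on/off signal ratio of an inert fluorescent reference measured at identical settings. Switching on far-red can intensify the measuring light, which narrows the already small gap between Fo and Fo′ and masks quenching at open centres.

Following photosystem I subtraction, verify the result leaf by leaf with a regression of Fm/F′ − 1 on Fm/Fm′ − 1. Admit only points with actinic light off and centres reopened. Report the slope as the open-to-closed quenching ratio, since each pair captures practically the same moment.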